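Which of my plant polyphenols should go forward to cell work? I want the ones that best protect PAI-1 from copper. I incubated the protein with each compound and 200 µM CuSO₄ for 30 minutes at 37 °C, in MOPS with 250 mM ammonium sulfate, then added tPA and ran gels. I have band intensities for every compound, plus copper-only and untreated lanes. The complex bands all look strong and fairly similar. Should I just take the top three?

Don't rank them yet, because your copper-only lane probably suffered little damage to prevent. Ammonium sulfate preserves PAI-1 but also suppresses copper inactivation. The 30-minute midpoint is above 1000 µM copper at 250 mM salt, against roughly 150 µM at 100 mM. Keep your stock cold in high salt, then dilute to 100 mM ammonium sulfate just before the challenge, counting salt from the compounds. Those midpoints are only starting estimates, so titrate copper against an identically incubated copper-free control. Once copper alone causes a clear loss, retest your compounds at that dose.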